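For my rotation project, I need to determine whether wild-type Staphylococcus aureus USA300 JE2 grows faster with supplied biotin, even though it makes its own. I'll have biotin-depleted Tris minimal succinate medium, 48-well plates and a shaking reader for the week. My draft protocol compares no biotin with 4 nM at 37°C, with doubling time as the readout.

I'll make 30°C my main condition. There, this dose shortens JE2's doubling time in this medium by approximately a third, whereas my drafted 37°C gives no detectable advantage and could lead me to dismiss biotin wrongly.

I'll wash an overnight culture once, dilute it to OD600 0.0001, and shake 500 µL per well, reading every 15 minutes for up to 40 hours. Because labs disagree about the effect, I need to confirm it with our stock and medium. The same inoculum will go into triplicate 0 and 4 nM wells at both 30°C and 37°C.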